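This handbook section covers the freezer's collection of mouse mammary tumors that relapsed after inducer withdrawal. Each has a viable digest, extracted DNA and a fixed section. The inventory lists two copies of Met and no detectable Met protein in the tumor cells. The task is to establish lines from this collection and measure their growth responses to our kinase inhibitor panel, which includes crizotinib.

The usual approach is to derive and test lines in serum, EGF and insulin. Its flaw appears with Met-amplified tumors, whose cells may still need hepatocyte growth factor (HGF) and can stall without it, hiding a drug response. Those tumors call for HGF from the first plating and inhibitor tests with and without it. This collection has neither the amplification nor detectable receptor, so use the standard procedure.

1. Match each vial to its inventory record. The choice of medium rests on that tumor's Met status.

2. Plate in DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Omit the inducer, because the tumors relapsed without it. No HGF is needed.

3. Confirm tumor identity and freeze early passages. Fibroblasts can overrun a primary culture, and prolonged passage can change its composition.

4. Seed replicate wells at low density and count a set when dosing begins. This baseline lets you distinguish growth from mere survival.

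5. Treat for three days with each inhibitor or matched vehicle, using crizotinib at 500 nM. Equal solvent concentrations keep solvent toxicity from being credited to a drug.

6. Calculate doublings as log2(final count/starting count), and compare drug with vehicle. Interpret only plates whose controls grew, because inhibition of growth cannot be measured otherwise.

7. Report the responses directly. Continued growth in crizotinib is the expected result for these cells and is consistent with Met independence. If growth falls, consider the drug's other targets.

HGF dependence rests on limited evidence, and findings differ among laboratories. If an amplified tumor is ever added to the collection, check its requirement by splitting the digest between supplemented and plain media.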